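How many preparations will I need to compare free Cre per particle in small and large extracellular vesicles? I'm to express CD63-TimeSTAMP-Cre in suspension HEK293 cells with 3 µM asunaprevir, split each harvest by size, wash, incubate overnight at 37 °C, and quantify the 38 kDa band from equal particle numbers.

Variable transfection would normally worry me, but both size classes come from each harvest, so I can pair them.

Before counting replicates, I notice that my analyte exists only if a suppressed reaction revives after isolation. Lifting a block needn't achieve that, and without a product, replication just measures background more precisely. TimeSTAMP vesicles made in asunaprevir stay almost uncleaved through washing and warming, though no one has established why. I'd be comparing two nearly blank lanes and might report that size makes no difference.

So the cultures must be drug-free from transfection onward. Free Cre still ends up in vesicles, apparently because some fusion is sorted before it cuts. I'll harvest at 48 hours, fractionate and freeze without the incubation, since isolated vesicles release no more. I'll begin with three independent drug-free preparations and one 3 µM reference, check that the free bands are quantifiable, and set the final number from the scatter of the paired differences.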